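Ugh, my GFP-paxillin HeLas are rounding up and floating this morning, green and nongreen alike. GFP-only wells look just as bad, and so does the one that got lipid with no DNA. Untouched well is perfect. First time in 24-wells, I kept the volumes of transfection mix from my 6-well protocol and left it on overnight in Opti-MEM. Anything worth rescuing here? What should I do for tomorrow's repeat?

This is almost certainly lipid toxicity, and I wouldn't rescue the plate. A 24-well has about a fifth of the area of a 6-well, so the cells got roughly five times the dose, made worse by a night in Opti-MEM. The sick lipid-only well points away from your DNA, and the untouched well says the cells were fine. Any survivors will be too stressed to give trustworthy focal adhesions.

For the repeat:

- Seed fresh cells today at about 50,000–70,000 per well in 500 µL of complete medium without antibiotics, aiming for 70–80% confluence. Sparse cells suffer more.
- Divide your 6-well mix by five. For Lipofectamine 2000 or similar, that usually means about 500 ng DNA and 1–1.5 µL lipid in 50 µL total Opti-MEM per well. Make a master mix to avoid tiny volumes.
- Let the complexes form for your usual time, then add them dropwise to cells in complete medium. Most current reagents only need serum-free conditions while complexing.
- Change to fresh complete medium after 4–6 hours, especially if your reagent does require serum-free incubation.
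- Keep the same three controls, since they made this easy to diagnose.

If you have spare wells, try 0.5, 1 and 1.5 µL lipid against 250 and 500 ng DNA, and take the gentlest condition that gives enough green cells. Should the lipid-only well still look bad at the lowest dose, try a fresh aliquot of Opti-MEM, then a gentler reagent such as FuGENE HD.

For paxillin, the lower DNA dose will probably look better anyway, because bright cells have a cytoplasmic haze that hides the adhesions. Image dim, well-spread cells at about 24 hours. If you're using glass, coating it with 10 µg/mL fibronectin for an hour at 37 °C before seeding helps them spread and stay attached.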